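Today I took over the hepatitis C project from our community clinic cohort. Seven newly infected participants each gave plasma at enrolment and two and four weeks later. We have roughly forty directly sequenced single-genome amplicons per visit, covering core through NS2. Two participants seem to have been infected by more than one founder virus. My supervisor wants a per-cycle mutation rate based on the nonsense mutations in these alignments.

A nonsense mutation enters my data when a copying error creates a stop and that genome reaches the plasma. Sometimes the genome also gets copied, so I may sample its descendants that day or a fortnight later. Intact genomes in the same cell probably supply what it lacks, though that explanation is unproven. If I score every carrier, I will charge the polymerase several times for one mistake.

My first task is to inspect tryptophan codons for surplus guanine-to-adenine changes in APOBEC3-preferred contexts. Editing can produce identical stops independently. If I find it, those targets get their own rate, with repeats merged only on evidence such as shared linked mutations outside hotspots.

For the other sites, I will build a consensus for each founder and tabulate single-base stops by participant, lineage, visit, position and substitution. Then comes the step that matters most: I pool a participant's three visits and count each matching set once. A stop present at enrolment and week four adds one to my event total, N. Matches between participants count separately, as do those that clearly arose in different founders.

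My denominator, T, is the sum of possible stop-creating substitutions across all scored genomes. Identical genomes stay, since each offered a chance to see something new. Assuming equal substitution probabilities, I calculate μ = 3N/T and its exact Poisson limits.

Could merging erase real events? Expected chance pairs number about R × n(n−1)/2 × (μ/3)², for n genomes with R routes to a stop apiece. Using 120 genomes and trial values of R = 400 and μ = 0.00003, I get roughly 0.0003, which is negligible. I will redo this with my actual values.

My write-up will list repeats, flag stops common to many participants as possible hotspots or artifacts, and include the unmerged rate. Unrecognised inheritance and reverse transcription errors probably leave my estimate high, so I will cross-check it against early diversification.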